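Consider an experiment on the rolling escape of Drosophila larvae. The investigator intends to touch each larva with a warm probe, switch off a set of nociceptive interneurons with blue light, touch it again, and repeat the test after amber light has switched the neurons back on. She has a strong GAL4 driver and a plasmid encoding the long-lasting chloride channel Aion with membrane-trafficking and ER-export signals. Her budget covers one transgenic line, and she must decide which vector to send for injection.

She should clone into a 5×UAS vector such as pUAST-attB, integrate at attP2 and, as a precaution, omit translational boosters such as Syn21.

A 20×UAS vector looks like insurance against weak silencing. However, the added signals already bring the channel to the surface more efficiently, so less expression is needed. Combining them with a strong vector can impair nociception before any blue light is given. The first touch then no longer measures a normal animal, and less response remains to be suppressed.

When the line arrives, she should first compare dark-reared, retinal-fed larvae with parental and no-retinal controls. An effect of light cannot replace this test, because impaired larvae can still respond to illumination. Abnormal rolling calls for excluding light leaks and then lowering expression. Only normal rolling with inadequate silencing justifies raising it. A usable line starts like the controls, rolls clearly less throughout the silencing interval and recovers after an immediate reset.

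The evidence covers one opsin in one circuit, so her own controls must confirm the choice.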